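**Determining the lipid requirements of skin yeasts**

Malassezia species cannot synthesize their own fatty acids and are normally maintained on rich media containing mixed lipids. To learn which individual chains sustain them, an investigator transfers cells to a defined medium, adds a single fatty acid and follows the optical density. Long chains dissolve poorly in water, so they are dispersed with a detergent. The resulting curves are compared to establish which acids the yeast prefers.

The detergent can decide the outcome. Supply each acid at 0.5–1 mM in 1% Tergitol NP-40, using cells starved of lipid for three days. Oleic and palmitic acids then sustain efficient growth, whereas Tergitol alone sustains none. Brij-58, the customary choice for Saccharomyces synthase mutants, makes both acids appear useless to starved M. furfur and M. pachydermatis. Weak growth under older Brij protocols may have come from residual lipid. As only one strain of each species is characterized, test new strains in both detergents, with and without palmitic acid.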